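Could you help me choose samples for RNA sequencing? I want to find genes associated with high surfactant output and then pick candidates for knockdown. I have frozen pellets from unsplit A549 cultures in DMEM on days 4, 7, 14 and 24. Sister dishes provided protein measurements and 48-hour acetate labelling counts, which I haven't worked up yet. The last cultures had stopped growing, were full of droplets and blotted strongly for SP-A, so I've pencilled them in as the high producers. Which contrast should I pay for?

Make day 7 your provisional high-output group, and analyse those counts before ordering anything. Secretion relative to protein generally tops out at about one week, whereas phosphatidylglycerol synthesis slides towards zero by day 25. Droplets, stalled division and resurgent SP-A occur in metabolically failing cultures with many dying cells. Your proposed grouping could send you off knocking down stress genes.

First, multiply each dish's medium lipid counts per millilitre by its medium volume and divide by its cell protein. Rank the ages by that value, checking it per cell if possible. Next, inspect absolute phosphatidylglycerol and phosphatidylcholine labelling, since percentages can conceal falling incorporation. Then grow matched unlabelled wells for annexin V and propidium iodide staining, as late counts may include shed membranes.

If the ranking agrees, sequence day 7 against day 4, treating day 24 only as a deterioration reference. Let your measurements settle the early peak, which isn't firmly established. Age and density change together here, so your knockdowns must establish whether the candidates affect secretion.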